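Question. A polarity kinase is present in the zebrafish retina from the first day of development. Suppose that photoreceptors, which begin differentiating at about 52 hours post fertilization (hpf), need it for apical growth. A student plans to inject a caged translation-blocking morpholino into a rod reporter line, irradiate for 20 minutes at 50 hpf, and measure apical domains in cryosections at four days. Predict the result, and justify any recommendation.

Model answer. The treatment acts on messenger RNA, one step upstream of the molecule that does the work. Upstream interventions take effect after a delay, because finished product remains active until it is degraded.

Here the finished product is kinase accumulated before irradiation. Two hours is probably far too short for the morpholino to be freed and bind and for that kinase to disappear. Apical domains should therefore look normal or nearly so, inviting the false conclusion that the kinase matters only in early development.

The length of the delay cannot be deduced from first principles. For the few photoreceptor polarity proteins with known timings it approaches a day, and even uncaging at 42 hpf has little or no effect. The student should irradiate at about 30 hpf, some 22 hours ahead, and stain at 52 hpf to check depletion. The expected result is then a much shorter apical domain in a largely well-layered retina. Rod numbers may fall by half or more, so counts should accompany the measurements. If treatment has to begin at 50 hpf, the student should use a direct inhibitor of the kinase.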